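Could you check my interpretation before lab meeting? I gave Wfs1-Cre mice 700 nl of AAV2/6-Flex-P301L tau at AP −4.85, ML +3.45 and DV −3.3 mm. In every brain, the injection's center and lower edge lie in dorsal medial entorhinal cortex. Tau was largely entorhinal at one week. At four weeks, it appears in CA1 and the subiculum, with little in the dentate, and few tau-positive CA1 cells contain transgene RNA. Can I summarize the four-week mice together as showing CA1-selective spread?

Yes, you can. The Wfs1-Cre driver stops predicting CA1-selective spread when injections sit more ventrally, around DV −3.7 mm at your AP and ML coordinates, where tau reaches the dentate and CA1 labeling weakens. You injected at −3.3 mm, and your histology places every injection dorsally, so that concern does not apply.

Treat the four-week mice as one group, plot each animal's CA1 and dentate densities, and give the coordinates in the legend. Present the result as the expected spread along the Wfs1 projection to CA1.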